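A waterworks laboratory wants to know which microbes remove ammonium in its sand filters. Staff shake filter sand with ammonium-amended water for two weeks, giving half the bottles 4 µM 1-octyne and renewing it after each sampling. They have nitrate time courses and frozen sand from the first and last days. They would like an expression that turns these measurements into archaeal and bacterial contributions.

The usual calculation assigns all nitrate made under octyne to archaea, which also credits them with the work of any bacteria still active.

Let the uninhibited rate be T and the archaeal share be a. Archaea supply aT and bacteria supply (1 − a)T. If octyne spares archaea and leaves a fraction f of bacterial activity, the treated rate, without growth, is aT + f(1 − a)T. Dividing by T gives

R = a + f(1 − a), so a = (R − f)/(1 − f).

Thus R is only a ceiling. A ratio of 0.5 could mean a = 0.5 with f = 0, or no archaeal contribution with f = 0.5.

Growth separates these possibilities, provided the bacteria grow only by oxidizing ammonia. Measure both groups' amoA genes in the frozen sand. Bacterial increases under octyne imply f > 0.

Growth also invalidates the simple ratio, so then fit nitrate and gene counts jointly across treatments, separately for each sand. For each group, use r = f × vmax × B × C/(K + C) and dB/dt = Yr − kB, with per-cell maximum rate vmax, cell density B, ammonium C, half-saturation K, yield Y and decay k. Estimate bacterial f under octyne, fix f at one otherwise, and integrate the uninhibited rates to obtain shares.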